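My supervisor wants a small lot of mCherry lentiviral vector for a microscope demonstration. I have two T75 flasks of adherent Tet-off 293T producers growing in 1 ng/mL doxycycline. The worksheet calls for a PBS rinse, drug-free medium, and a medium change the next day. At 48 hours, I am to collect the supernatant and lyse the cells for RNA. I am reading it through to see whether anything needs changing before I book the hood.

I remember that rinsing these producers can be costly when they must supply harvests for a week. It probably weakens their attachment, and the accumulated yield tends to end up smaller and more erratic. For that kind of run, I would let medium changes alone dilute out the doxycycline.

These flasks, however, are finished at 48 hours, when I lyse the cells. There are no later harvests to lose, and washed cultures can produce well early on. I can follow the worksheet as it stands.

I will aspirate the old medium, run warm PBS gently down the wall of each flask, remove it, and add warm, doxycycline-free complete medium. A quick look under the microscope will confirm that the cells are still in place. After changing the medium at 24 hours, I will collect at 48 hours, lyse the cells, and measure the infectious titer. That titer multiplied by the collected volume is the yield I will report.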